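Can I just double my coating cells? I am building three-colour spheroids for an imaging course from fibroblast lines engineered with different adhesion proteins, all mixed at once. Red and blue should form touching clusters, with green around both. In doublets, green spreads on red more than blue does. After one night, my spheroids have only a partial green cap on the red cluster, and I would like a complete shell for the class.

Doubling could cost you the red–blue contact. Your doublets suggest that green outcompetes blue for red, so enough green may enclose red alone, with no change in adhesion. Keep green too scarce to cover red during sorting, since the cap may spread later. Fix red and blue, and try half, the same and double the green. Image on days 1 and 3, then pick a dose giving red–blue contact inside a shared shell. This reasoning comes from limited mouse stem cell evidence, and labs report mixed results, so check it in your lines.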